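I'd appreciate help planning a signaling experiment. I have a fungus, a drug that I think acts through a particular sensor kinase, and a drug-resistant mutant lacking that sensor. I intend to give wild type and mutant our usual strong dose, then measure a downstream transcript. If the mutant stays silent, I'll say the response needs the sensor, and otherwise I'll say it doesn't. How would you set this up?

You could wrongly rule out the sensor. In 18-hour *Aspergillus fumigatus* mycelium treated for 15 minutes, resistant ΔnikA partly induces target genes at 10 µg/mL fludioxonil, although induction at 0.1 and 1 µg/mL needs NikA. Whether unrelated drugs behave similarly is unknown, so give both strains vehicle, your dose, and tenfold and hundredfold dilutions, sampling over time. If only wild type ever responds, keep your dose. If they match until both stop responding, the sensor is dispensable. If the mutant responds only at the top, judge dependence at lower doses that activate wild type.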